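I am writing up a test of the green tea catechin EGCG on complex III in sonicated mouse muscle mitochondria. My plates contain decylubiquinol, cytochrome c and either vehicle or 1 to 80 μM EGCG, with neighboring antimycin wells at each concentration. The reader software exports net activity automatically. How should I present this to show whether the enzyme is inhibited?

Export the separate well rates as well. EGCG can reduce cytochrome c directly, and net activity drops whenever the antimycin wells accelerate while their neighbors keep pace with vehicle. Equal EGCG in both wells does not ensure equal side reactions.

Make three adjacent dose panels with the same absolute scale, showing total, antimycin-insensitive and net rates. Estimate each change from vehicle with an interval. Inhibition is supported when the total slows and the insensitive rate stays put. When faster antimycin wells explain the drop, report probable assay interference, and test catalysis independently with an oxygen electrode.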